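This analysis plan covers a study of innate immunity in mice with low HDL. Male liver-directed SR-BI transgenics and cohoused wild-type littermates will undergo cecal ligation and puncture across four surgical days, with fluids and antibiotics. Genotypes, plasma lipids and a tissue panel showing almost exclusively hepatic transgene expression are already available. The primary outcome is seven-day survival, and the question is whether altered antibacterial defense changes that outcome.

A simple genotype comparison could mislabel hormone deficiency as immune failure. Even adrenals that scarcely express the transgene can be almost devoid of lipid beforehand and release too little corticosterone during sepsis.

We will therefore randomize each genotype to glucocorticoid plus mineralocorticoid or to vehicle. Rescue will be estimated within genotype as survival with steroids minus survival with vehicle, with a confidence interval. Converging curves will not count, because steroids can harm wild-type mice. Since steroids also suppress inflammation, an adrenal interpretation will additionally require depleted cortical lipid and lower septic corticosterone.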